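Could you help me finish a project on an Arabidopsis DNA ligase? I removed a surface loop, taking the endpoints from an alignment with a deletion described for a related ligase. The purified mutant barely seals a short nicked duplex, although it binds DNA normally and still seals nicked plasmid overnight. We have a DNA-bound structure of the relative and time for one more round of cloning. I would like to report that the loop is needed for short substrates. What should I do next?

First find out whether you removed more than the flexible part. Borrowed endpoints can take in an ordered hinge residue that positions DNA, and losing that alone could explain your result. Binding can survive such a loss, and so can sealing of a forgiving substrate.

Map both endpoints onto the DNA-bound structure and mark nearby DNA contacts, especially conserved arginines and lysines. Then clone these together:

1. Delete only the disordered, variable interior, keeping every marked residue.
2. Restore just the suspect boundary residue to your existing deletion. If none stands out, shorten that deletion from each end separately.
3. Change each suspect to alanine in the intact ligase.

Titrate these, your original mutant and wild type over a thousandfold range on the short duplex, and compare the amounts that seal equal fractions.

If the interior deletion and add-back work while the alanine mutant is impaired, report a hinge defect, with the loop's body dispensable in this assay. If the interior deletion is folded but still impaired, the body probably contributes.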